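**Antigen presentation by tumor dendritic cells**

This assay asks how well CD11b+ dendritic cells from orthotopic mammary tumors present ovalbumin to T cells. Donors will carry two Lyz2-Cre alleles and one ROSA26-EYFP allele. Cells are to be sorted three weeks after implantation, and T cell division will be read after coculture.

1. Define dendritic cells with antibodies. In one mammary model, YFP misses about half of tumor CD11b+ dendritic cells, monocytes and macrophages. With stabilized β-catenin also present, it misses roughly four-fifths of tumor neutrophils, more than in lung.
2. Measure labeling in about three week-three tumors, because laboratories' results disagree.
3. Process lung identically, since almost every alveolar macrophage should fluoresce.
4. Set each population's threshold in each tissue using a Cre-negative tumor-bearing mouse, because autofluorescence varies.
5. Require YFP only if dendritic cells label well. Otherwise, start with surface-marker sorting to include the unlabeled cells.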